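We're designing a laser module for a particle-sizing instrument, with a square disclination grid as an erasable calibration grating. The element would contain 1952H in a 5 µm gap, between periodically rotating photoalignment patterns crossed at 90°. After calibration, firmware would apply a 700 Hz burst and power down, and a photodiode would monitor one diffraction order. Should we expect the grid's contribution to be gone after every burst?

Program the reset as a sweep from 5 kHz down to 1 kHz at a steady 8 Vrms, followed by a hold at 1 kHz and then power-down. A plain 700 Hz burst can leave a partly restored grid once the field is gone, so you can't count on its contribution vanishing. Putting the cell in a laser module doesn't change that, and a stronger burst shouldn't be assumed reliable either.

The full sequence gives a stable, largely disclination-free state, although a few defects may remain. Allow tens of seconds for switching. The sweep must pass through the crossover, which is 1.74 kHz at 20 °C, so check it at the temperature inside your housing.

Read the photodiode only after the unpowered cell has relaxed. The patterned alignment can itself diffract, so erasure need not mean zero signal. During commissioning, inspect the relaxed element under a microscope, including with no polarizers, where lines that are faint between crossed polarizers are easier to find. Use the signal from that verified state as your erased baseline.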